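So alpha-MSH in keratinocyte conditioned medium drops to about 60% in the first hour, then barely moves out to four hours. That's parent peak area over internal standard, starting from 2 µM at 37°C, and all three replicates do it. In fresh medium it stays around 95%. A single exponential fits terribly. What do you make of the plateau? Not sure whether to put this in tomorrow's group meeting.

My best guess is that the protease activity dies during the incubation. Conditioned medium has no cells to replenish it, and dilute enzymes can fade quickly at 37°C, particularly if bicarbonate medium turns alkaline outside the CO2 incubator. Check the pH at the end, and add 25 mM HEPES if it has drifted. Product inhibition is unlikely from only 2 µM peptide.

The next possibility is binding that reaches equilibrium within an hour, with peptide attaching to secreted material and being lost during cleanup. Your fresh medium control argues against simple sticking to plastic. Third, a coeluting product or background signal could be putting a floor under the parent peak. Check unspiked conditioned medium and try a shallower gradient.

The quickest test is to split an incubation at two hours. Give one portion more conditioned medium that has been kept cold, give another a second 2 µM spike, and leave the third alone, correcting for dilution. Alongside, preincubate some conditioned medium for two hours at 37°C before adding peptide. If the enzyme is fading, new medium restarts the loss, while the second spike and the preincubated sample barely fall. If those two also lose about 40%, binding is more likely, and a stronger extraction with acidified acetonitrile should recover parent.

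Run a full scan of your existing samples too, because an oxidant running out could mimic fading enzyme in that test and may be absent from fresh medium. Fragments support proteolysis, while a gain of 16 Da points to methionine oxidation. Oxidized full-length peptide, which usually elutes earlier, is still uncleaved, so if it's there, measure it at every time point and add its area to the parent's. A flat total without fragments suggests oxidation explains the drop. If it is fading enzyme, sample at 0, 10, 20, 30, 45 and 60 minutes and compare initial rates.

Do show it tomorrow, since it's reproducible and controlled. Plot the individual replicates with the fresh medium control, and say whether they came from one batch of medium. Describe it as about 40% loss of unmodified parent in the first hour followed by a plateau, leave off the half-life, and finish with the planned test.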